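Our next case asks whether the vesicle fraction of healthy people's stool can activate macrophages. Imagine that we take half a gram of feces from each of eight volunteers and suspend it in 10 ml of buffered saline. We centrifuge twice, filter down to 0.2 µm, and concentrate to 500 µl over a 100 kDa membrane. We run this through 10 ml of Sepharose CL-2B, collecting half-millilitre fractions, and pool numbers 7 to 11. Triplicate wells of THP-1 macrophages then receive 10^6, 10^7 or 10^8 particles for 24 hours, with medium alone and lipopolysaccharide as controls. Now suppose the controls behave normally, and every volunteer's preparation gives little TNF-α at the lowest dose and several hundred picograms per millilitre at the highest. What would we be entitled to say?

We could say that the vesicle-enriched fraction of stool from all eight healthy volunteers activates THP-1 macrophages to release TNF-α, and that the response depends on dose. The medium control shows that the cells were quiet without a stimulus, the lipopolysaccharide control shows that they could respond, and agreement across volunteers tells us that the activity is not peculiar to one person.

We might wonder whether our pool is mostly free fecal protein, since the 100 kDa membrane retains large proteins along with vesicles. For that to happen, the proteins would have to leave the column just as early. Sepharose CL-2B, however, has pores large enough to admit even proteins of several million daltons, while largely excluding vesicles. Our fractions span 3 to 5.5 ml, covering the void volume at roughly a third of the bed, whereas the bulk of soluble protein emerges later, peaking nearer 8 to 10 ml. Our load, only 5% of the bed volume, keeps the overlap small. We can therefore reasonably attribute the activity to the vesicle fraction.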